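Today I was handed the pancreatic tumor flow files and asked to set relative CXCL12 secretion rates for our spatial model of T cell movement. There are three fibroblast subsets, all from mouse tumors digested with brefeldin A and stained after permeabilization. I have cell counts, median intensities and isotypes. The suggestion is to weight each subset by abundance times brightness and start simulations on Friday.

Before multiplying anything, I need to know what brightness represents. The antibody could reach both sides of the membrane, and CXCL12 sticks to cells. A subset that soaks it up would enter my model as a source, possibly reversing a gradient. Blocking secretion doesn't clear that coating, and subtracting the isotype doesn't remove real CXCL12. Nor can I apply one common discount, since subsets may capture different amounts.

I'll request fresh, split digests. One portion gets antibody while cold and intact, before fixation and permeabilization, and the other gets it afterward. Both need the same antibody concentration and settings, plus their own background controls. From corrected medians, I'll take total minus surface for each subset and mouse.

That remainder could include endocytosed protein, so I also want transcripts for each subset, along with tumor and endothelial cells. I'll assign source terms where both measurements agree.

Fixation makes the subtraction imprecise, and I can't assume capture behaves here as it does in melanoma. I'll inspect our surface-to-total ratios and simulate a range of weights.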